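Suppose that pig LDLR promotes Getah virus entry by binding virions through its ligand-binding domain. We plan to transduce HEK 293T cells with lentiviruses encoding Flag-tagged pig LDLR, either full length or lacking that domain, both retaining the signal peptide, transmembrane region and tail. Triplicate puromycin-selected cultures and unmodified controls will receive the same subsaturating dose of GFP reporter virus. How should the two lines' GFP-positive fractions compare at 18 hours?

I first ask what a domain-deletion test relies on. It works best on modular surface proteins whose remaining parts fold and travel independently, and LDLR fits that description well. Its ligand-binding repeats form a separate amino-terminal unit, while the EGF-precursor region, membrane anchor and internalisation signal remain. Poor surface delivery could mimic loss of binding, but it would have to remove most of the receptor from an overexpressing line. With a clean deletion and the signal peptide retained, I think that unlikely. Staining intact cells for an extracellular epitope would confirm delivery, which a Flag blot alone cannot.

The comparison also needs cells with room to become more susceptible. HEK 293T cells have their own LDLR and other entry routes, so I expect background infection. That would hide the effect only if entry were already near its maximum, and extra receptor should help capture a subsaturating dose.

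I therefore expect the full-length line to have a clearly higher GFP-positive fraction at 18 hours, with the deletion line close to the unmodified controls and above zero. The size of the gap will depend on background entry and any secondary spread.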